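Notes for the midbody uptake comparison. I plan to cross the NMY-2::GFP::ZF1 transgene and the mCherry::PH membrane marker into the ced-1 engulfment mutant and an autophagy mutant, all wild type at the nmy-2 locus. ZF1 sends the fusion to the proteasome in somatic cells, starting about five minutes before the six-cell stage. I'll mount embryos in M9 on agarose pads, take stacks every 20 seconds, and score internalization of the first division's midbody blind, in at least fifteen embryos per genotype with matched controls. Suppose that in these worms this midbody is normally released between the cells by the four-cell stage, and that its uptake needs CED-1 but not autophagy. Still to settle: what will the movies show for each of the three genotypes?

The first midbody acquires NMY-2::GFP::ZF1 during cytokinesis and is released by the four-cell stage. Degradation starts later in that stage, raising the question of whether the label could vanish and mimic uptake. By then, however, the remnant is enclosed in its own membrane, beyond the reach of the cytoplasmic ligase and proteasomes. Engulfment adds another membrane, so protection continues. Later midbodies formed in somatic cells may be dim, but they are not being scored.

The embryo meanwhile loses only tagged myosin. Its endogenous NMY-2 remains, so division and engulfment should proceed normally, and the untagged membrane marker stays visible.

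In controls, the movies should show a bright GFP spot between cells that is wrapped by mCherry-labelled membrane and drawn inside, at roughly the four- to six-cell stage, as somatic background fades. It should dim later as the phagosome matures. In ced-1 embryos, the spot should remain bright and extracellular at cell contacts, well beyond the normal uptake time. In the autophagy mutant, it should enter with essentially control timing and frequency, although subsequent breakdown may be delayed, depending on the gene. Mutant embryos should come from homozygous mothers, because these early events run on maternal products.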